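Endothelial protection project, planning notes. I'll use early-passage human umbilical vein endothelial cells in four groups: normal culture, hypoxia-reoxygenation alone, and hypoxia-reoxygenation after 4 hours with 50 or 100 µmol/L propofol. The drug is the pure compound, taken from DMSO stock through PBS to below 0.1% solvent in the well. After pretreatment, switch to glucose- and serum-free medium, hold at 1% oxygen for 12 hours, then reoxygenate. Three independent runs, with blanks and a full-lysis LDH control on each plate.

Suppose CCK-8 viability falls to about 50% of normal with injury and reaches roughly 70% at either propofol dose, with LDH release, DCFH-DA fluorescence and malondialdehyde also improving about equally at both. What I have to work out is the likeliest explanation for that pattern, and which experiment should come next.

Equal protection at two doses makes me wonder about something they share, such as DMSO. At 0.1% it is about 14 mM, enough to scavenge some hydroxyl radicals, and there is no vehicle group. However, the medium is replaced before hypoxia, and DMSO leaves cells quickly. Carryover would be roughly submillimolar, and unlikely to rescue 40% of the lost viability twelve hours later. Solvent stress is also unlikely at this level.

Dosing from DMSO was built around stable, nonvolatile compounds that stay dissolved after dilution. Does propofol qualify? It is lipophilic and somewhat volatile, so some may be lost, but 100 µmol/L is well below its water solubility. A solubility ceiling therefore should not explain the plateau. Its membrane affinity also makes an effect after washout plausible.

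CCK-8 alone might reflect altered metabolism, but lower LDH release independently supports better survival.

I read this as real, partial propofol protection that is near its plateau by 50 µmol/L. The oxidative markers fit antioxidant action without proving it causal. Next I would run roughly 1, 3, 10, 25, 50 and 100 µmol/L at constant DMSO, including an injured vehicle-only group, to locate the rising part of the curve before pursuing mechanism.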